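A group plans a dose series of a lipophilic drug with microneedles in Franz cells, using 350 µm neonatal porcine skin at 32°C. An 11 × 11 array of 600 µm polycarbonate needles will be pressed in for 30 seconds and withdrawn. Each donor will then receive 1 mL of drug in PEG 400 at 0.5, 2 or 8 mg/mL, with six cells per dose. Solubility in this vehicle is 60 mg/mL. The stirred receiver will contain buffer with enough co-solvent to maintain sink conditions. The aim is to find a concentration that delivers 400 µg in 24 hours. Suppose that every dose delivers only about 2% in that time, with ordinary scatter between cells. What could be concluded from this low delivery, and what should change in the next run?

Does 2% mean that delivery has failed? The target is an amount, so I should convert. The donors hold 500, 2,000 and 8,000 µg, and multiplying each by 0.02 gives 10, 40 and 160 µg. Delivery is proportional to concentration, as I would expect from diffusion with a constant permeability.

Could the receiver or donor be limiting? Sink conditions are provided, and losing 2% barely depletes the donor. Is the vehicle saturated? The top dose is only 8/60, or about 13%, of solubility, and a ceiling would make the percentage fall with dose.

Might the holes have closed, or might PEG 400 hold the drug too well? Either could lower permeability, but neither prevents a higher concentration from working. Without untreated skin, I cannot tell how much the needles contribute.

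Could the needles instead have gone right through? They are 600 µm long and the skin is 350 µm thick. Skin indentation usually makes penetration incomplete, and ordinary scatter argues against sporadic leaks, but neither excludes consistent perforation. That could overstate delivery in living skin.

What concentration does the trend predict? I need 400/0.02 = 20,000 µg in 1 mL, or 20 mg/mL, a third of solubility. Could that fail where the lower doses behaved? PEG 400 can draw water through punctured skin, so a stronger solution might precipitate even though the weaker ones did not.

What would I run, then? I would keep the method and test 15, 20 and 30 mg/mL, since the results point to underdosing. I expect about 400 µg at 20 mg/mL and am fairly confident, though this is an extrapolation. My two precautions would be to inspect the donors for crystals at 24 hours and to section a spare treated piece of skin to check for full perforation.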